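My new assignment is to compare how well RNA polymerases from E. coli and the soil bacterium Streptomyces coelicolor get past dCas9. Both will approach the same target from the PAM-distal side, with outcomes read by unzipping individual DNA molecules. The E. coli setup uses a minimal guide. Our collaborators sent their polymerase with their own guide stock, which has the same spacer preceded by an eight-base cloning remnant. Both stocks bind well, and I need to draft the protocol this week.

Use the minimal guide for both polymerases. That goes at the top of my protocol, because an unpaired 5′ remnant could make the Streptomyces enzyme look more powerful than it is. With E. coli polymerase, such a tail eases passage, probably by helping the guide lift off the DNA as the bubble rezips. Good binding says little about surviving that push.

I will check whether the remnant can pair with the displaced DNA strand. Extensions that do so bridge the bubble and tighten the block, which would bias my comparison in the opposite direction.

The tail finding has a narrow basis, and I cannot assume it carries over to another polymerase. I will therefore test each enzyme against the minimal guide, the remnant guide and a deliberate bridge made from a seven-nucleotide inverted repeat. Chase time and cleavage factors must match, since GreB alone raises E. coli read-through substantially. After correcting for starting occupancy, inactive polymerase and spontaneous losses, I will compare the species only within the same guide, across replicate chambers.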